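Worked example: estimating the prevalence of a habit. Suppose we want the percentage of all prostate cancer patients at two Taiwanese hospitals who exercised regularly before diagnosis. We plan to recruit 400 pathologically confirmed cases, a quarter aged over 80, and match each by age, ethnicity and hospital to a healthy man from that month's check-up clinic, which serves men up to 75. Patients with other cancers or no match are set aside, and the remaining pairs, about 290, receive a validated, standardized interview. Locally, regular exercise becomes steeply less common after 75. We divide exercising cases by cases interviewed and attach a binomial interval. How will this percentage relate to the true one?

The target is all patients, but a patient is interviewed only if he can be matched. Because the clinic serves men up to 75, the roughly 100 patients over 80 have no age-matched partner, and they account for nearly all of the 110 or so set aside. Would losing them matter? For an odds ratio among matched pairs, it would mainly narrow the ages to which the result applies. For a prevalence, it matters directly, because the missing men are the ones least likely to have exercised.

As a rough illustration, suppose 40% of the interviewed patients exercised, against 10% of those over 80. The true figure would be about 0.75 × 40% + 0.25 × 10%, or 32.5%. We would report 40%, with a 95% binomial interval of about 34% to 46%, which misses the truth. That interval covers sampling error only, and a validated interview cannot recover men who were never asked. Reweighting by age will not help either, since there are no respondents over 80 to give weight to.

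Estimating prevalence needs no controls, so we should interview patients whether or not they have a match, or else state that the figure applies only to patients up to about 75. As planned, the percentage will overestimate the true one, plausibly by several percentage points.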